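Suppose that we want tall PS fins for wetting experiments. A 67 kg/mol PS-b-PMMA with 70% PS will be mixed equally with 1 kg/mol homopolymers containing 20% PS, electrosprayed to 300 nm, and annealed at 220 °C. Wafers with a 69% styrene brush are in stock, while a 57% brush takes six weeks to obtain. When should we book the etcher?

The schedule hinges on a surface rule established for undiluted material. Such rules can fail in mixtures, because a component drawn to the boundary changes what is favored there.

Total PS is 0.5 × 0.70 + 0.5 × 0.20 = 0.45, so we expect lamellae, which ordinarily need 55–60% styrene to stand. But the short chains probably seek the substrate, and vertical lamellae give both kinds access. Waiting could waste six weeks on a brush unproven for this blend.

On roughly 70% styrene, such blends overturn the neat rule: cylinders lie down, while lamellae mostly stand, even through 300 nm. Some compositions give mixed orientations, so we should coat a stock wafer now. We look for in-plane GISAXS peaks at integer multiples of the primary position, no ring, and a cross section with lamellae reaching the substrate. We book the etcher for just after that check.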